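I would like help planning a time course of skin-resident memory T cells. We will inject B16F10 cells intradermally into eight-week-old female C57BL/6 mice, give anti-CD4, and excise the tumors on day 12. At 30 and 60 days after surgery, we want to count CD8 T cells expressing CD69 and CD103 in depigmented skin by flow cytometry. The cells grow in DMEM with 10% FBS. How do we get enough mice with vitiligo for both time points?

Start by harvesting your B16F10 cultures before they pass 80% confluence, and inject only cells that pellet gray to white. It is tempting to grow full dishes and regard black as the proper color for melanoma. However, in this model, with at least one stock, black cells produce smaller day 12 tumors. Pale cells are also reported to induce vitiligo better after anti-CD4 and surgery, and your whole time course depends on that induction.

1. Thaw early enough for 3–5 passages, and keep a reserve vial. Split for the first time at 50–60% confluence.
2. Plate 1.5 × 10^6 cells in 8 mL per 10 cm dish, and split roughly every day. Treat 6 × 10^6 cells per dish as the ceiling. If you need more cells, add dishes.
3. Examine the pellet on injection day. If it is black, postpone and go to the reserve vial, even if nearly every cell is alive. We do not know that replating thinly would restore tumor formation.
4. For a pale pellet, confirm at least 95% viability and inject 2 × 10^5 viable cells per mouse.
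5. Give anti-CD4 according to your approved protocol. Measure the tumors on day 12, and then excise them.
6. Continue with mice whose tumors measured 5–15 mm across, since sizes on either side reportedly hinder vitiligo. This exclusion is specific to inducing vitiligo and should not be carried into tumor growth experiments.
7. Assign time points in advance, score depigmentation, and sample the same skin region in each mouse. Gate live CD8 T cells, and report those positive for both CD69 and CD103 per unit of skin area.

Even with good cells, expect only 60–80% of mice to depigment. To obtain six depigmented animals per time point, plan on about ten eligible mice for each, order a few more for exclusions, and book the injections around the sparse cultures.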